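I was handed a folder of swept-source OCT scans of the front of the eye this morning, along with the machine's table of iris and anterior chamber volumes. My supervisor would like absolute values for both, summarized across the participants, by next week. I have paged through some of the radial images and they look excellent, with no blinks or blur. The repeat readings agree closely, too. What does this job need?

Agreement doesn't reassure me, since the software could clip the same tissue every time. It tends to lose the root under pigment and the pupil margin against the lens. The chamber is probably only about 1% high, but the iris could be 7-10% low. So I'll go through every slice, pull the outline out to the ciliary body junction and in to the pupil margin, get a second opinion, and recalculate. Where images are missing, I'll add 3-3.5 µL and mark it as an estimate, provided my retraced eyes show that this offset suits our software.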